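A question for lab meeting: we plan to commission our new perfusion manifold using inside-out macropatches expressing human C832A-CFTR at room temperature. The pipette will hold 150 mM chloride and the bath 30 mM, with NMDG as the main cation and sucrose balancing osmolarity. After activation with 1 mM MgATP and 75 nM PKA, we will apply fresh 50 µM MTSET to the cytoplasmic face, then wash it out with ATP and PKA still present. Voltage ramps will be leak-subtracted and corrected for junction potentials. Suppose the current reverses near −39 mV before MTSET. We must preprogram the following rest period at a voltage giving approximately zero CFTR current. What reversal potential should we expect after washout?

With an inside-out patch, the 30 mM bath is the cytoplasmic side and the 150 mM pipette is extracellular. A fivefold chloride gradient at room temperature gives about −41 mV, and activity coefficients bring that a few millivolts closer to zero. The starting value of −39 mV therefore fits a current carried almost entirely by chloride.

MTSET attaches a positive charge to accessible cysteines. The C832A substitution removes a reactive cytoplasmic site, and no cysteine has been introduced into the pore. Other native cysteines remain, so some change in gating or conductance is conceivable. However, either would scale the current without moving its zero. Shifting the reversal requires a changed gradient or a significant second permeant ion.

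Added positive charge could concentrate chloride near the inner mouth, but the local electrical potential offsets that enrichment exactly at equilibrium. It might alter rectification while leaving the reversal set by the bulk solutions. It would also tend to exclude cations, and bulky NMDG is already effectively excluded, so there is almost no selectivity left to gain.

The reagent adds only 50 µM of counterion to 30 mM chloride, worth about 0.04 mV even before washout. Its hydrolysis products are similarly dilute and also wash away. A current of 100 pA moves about a femtomole of chloride per second, which diffusion through a wide macropatch tip should handle with local changes of around a millimolar or less against 150 mM. Those changes should relax quickly near zero current.

Rundown could make residual leak more prominent and pull the apparent reversal towards zero. Continued ATP and PKA should limit that, and leak does not alter the voltage at which CFTR itself carries no current.

I expect the reversal to remain near −39 mV after washout and would program the rest period there, using the same junction correction as for the ramps so that the membrane actually sees that voltage. I am very confident in this forecast, to within about two millivolts.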